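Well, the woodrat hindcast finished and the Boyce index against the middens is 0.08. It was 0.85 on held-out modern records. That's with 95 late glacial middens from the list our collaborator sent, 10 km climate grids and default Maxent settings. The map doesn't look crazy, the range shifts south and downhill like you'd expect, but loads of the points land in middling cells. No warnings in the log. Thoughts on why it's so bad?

My best bet is the background. Middens survive only in dry, rocky shelters, so calculating Boyce against the whole map partly scores preservation. I'd check in this order:

- Restrict the background to rocky terrain within about 50 km of known middens. A big jump points to sampling bias.
- Compare midden and cell elevations, since 10 km cells blur canyons. Where they differ by hundreds of metres, downscale or adjust temperature by about 6 °C per km.
- Match calibrated ages to the climate slice, keeping one midden per cell and slice.
- Ask how the builders were identified, since other Neotoma species may be included.

Bootstrap by locality, because Boyce is noisy with 95 points. If it stays low, map novel climates with MESS and refit with linear and quadratic features and regularisation of 2 to 4.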